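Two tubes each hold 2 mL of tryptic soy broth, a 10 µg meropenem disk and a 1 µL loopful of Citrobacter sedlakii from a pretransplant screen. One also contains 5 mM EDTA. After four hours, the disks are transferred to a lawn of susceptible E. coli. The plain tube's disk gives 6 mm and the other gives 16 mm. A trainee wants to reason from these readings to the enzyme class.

Each zone reflects surviving drug, so write, approximately,

drug left = 10 µg − (average cell number × hydrolysis per cell × time).

Cell density here is roughly 500 times that in an MIC well. Hydrolysis too slow to confer resistance can thus exhaust the disk, making the chromosomal serine enzyme SED-1 a candidate.

The larger zone suggests that EDTA shrank the product in parentheses. It may have removed zinc from a metallo-β-lactamase (MBL), or it may have joined meropenem in reducing cell numbers. The latter remains an inference, but one comparison cannot solve for two unknowns.

Three further observations are therefore needed. Carbapenem MICs show whether the activity matters at ordinary density. PCR looks for a known carbapenemase. Repeating the incubation with imipenem and imipenem-relebactam disks probes class without chelation, since relebactam leaves MBLs active. Zone recovery, judged against serine and MBL controls, supports a serine enzyme.

The first two observations cannot exclude an MBL, even with ceftazidime-avibactam susceptibility, because some producers have low MICs and genes that PCR misses. Leave the class unconfirmed and precautions in force until inhibitor testing or sequencing resolves it.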